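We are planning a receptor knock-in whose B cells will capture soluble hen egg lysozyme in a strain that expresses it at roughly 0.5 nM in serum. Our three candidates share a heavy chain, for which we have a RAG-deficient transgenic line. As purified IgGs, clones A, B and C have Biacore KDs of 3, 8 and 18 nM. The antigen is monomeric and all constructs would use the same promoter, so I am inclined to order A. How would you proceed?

Put all three on B cells as membrane immunoglobulin, and measure how much lysozyme they capture near 0.5 nM before you order anything. A severalfold advantage in soluble IgG can disappear or reverse in the receptor. Neither a monomeric antigen nor equal expression rules this out.

Grow marrow from your heavy-chain line in IL-7 and introduce each light chain, plus one that yields no lysozyme binding. Label the receptors with a fluorescent Fab so that you do not cluster them, and compare only cells within a common, tight window of brightness.

Make a dilution series of lysozyme carrying one biotin per molecule, starting below 0.5 nM and continuing until binding plateaus. Use the same lysozyme variant that your hosts express. Run the series again with unmodified protein, revealed by an antibody to a separate, noncompeting epitope. Wash every tube quickly and on the same schedule. For each clone, occupancy is (signal − background)/(plateau signal − background), a figure that combines binding and retention.

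Then load labeled lysozyme and follow its loss in a large excess of unlabeled lysozyme. Fitting signal = background + amplitude × exp(−koff × t) gives the half-life, 0.693/koff. Take forward the clone with the greatest occupancy around 0.5 nM, looking for slow release to support it, even if that clone is C.

Confirm signaling by preloading a few nanomolar biotinylated lysozyme, crosslinking with avidin, and recording calcium beside an anti-IgM control. Avoid ranking by responses to a huge soluble dose, which need not track capture of scarce antigen. Finally, transfer cells into your lysozyme strain, wait about a week, and stain for acquired antigen in spleen and draining nodes. Capture can depend on the host.

The evidence for misranking comes from very few insulin antibodies, and isotype or SPR error may contribute. Your titration will show whether it applies here.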